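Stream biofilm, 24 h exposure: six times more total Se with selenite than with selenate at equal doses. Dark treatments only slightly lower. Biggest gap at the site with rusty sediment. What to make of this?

Much of the excess is probably selenite adsorbed to iron oxyhydroxides in the biofilm. They bind selenite far more strongly than selenate, which fits both the rusty site and the weak light effect. Bacterial uptake or reduction also continues in darkness, and sulfate may suppress selenate uptake.

- Run killed controls alongside live biofilm. Similar accumulation points to sorption.
- Wash exposed biofilm with phosphate, which displaces much of the adsorbed selenite, and measure what comes off.
- Compare biofilm iron and water sulfate across sites. Selenium should track iron in the selenite treatments.

For now, report it as biofilm-associated selenium, since totals can't demonstrate uptake. Grazers still ingest the adsorbed fraction, though they may assimilate it differently.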